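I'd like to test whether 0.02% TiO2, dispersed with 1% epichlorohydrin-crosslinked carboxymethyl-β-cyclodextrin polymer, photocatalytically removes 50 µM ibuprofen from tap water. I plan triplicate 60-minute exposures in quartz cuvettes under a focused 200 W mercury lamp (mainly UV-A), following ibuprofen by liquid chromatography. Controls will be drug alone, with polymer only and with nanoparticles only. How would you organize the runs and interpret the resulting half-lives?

Chromatography measures the parent ibuprofen recovered from the liquid, so a shrinking peak could reflect photocatalysis, direct photolysis or sequestration. Without any photocatalysis, the irradiated mixture would lose drug at about the rate of the polymer-only control, apart from shading and adsorption. Ibuprofen absorbs little UV-A, although quartz admits any shorter mercury lines, which the drug-only control covers.

Sequestration deserves consideration because cyclodextrin is in large excess and will complex much of the drug. Binding is reversible, however, and dilution into organic solvent should release it. Adsorption or incomplete recovery would mainly cause an initial offset, whereas photocatalysis gives continuing, light-dependent loss.

The polymer could also be oxidized. At 10 g/L against about 10 mg/L ibuprofen, it will compete for radicals, although it also keeps the catalyst dispersed and may hold drug near its surface. Destroying a substantial fraction would require turnover hundreds of times greater than removing the drug, which is unlikely within an hour. Its fragments should mostly be polar and elute well before ibuprofen. Modest breakdown is therefore part of the formulation's performance and should not counterfeit removal.

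The design is suitable. Equilibrate all four mixtures in the same tap water for about 30 minutes in darkness, then irradiate with matched geometry, stirring and temperature, retaining foil-wrapped portions. Sample at 0, 5, 10, 20, 30, 45 and 60 minutes, adding methanol before removing particles and checking recovery at time zero. Fit ln(C/C₀) against time and, where it is linear, calculate the half-life as 0.693/k. Report barely declining controls as exceeding 60 minutes. A shorter half-life for the complete mixture than for drug alone and polymer only, with stable dark samples, demonstrates photocatalysis. Comparison with TiO2 alone shows whether improved dispersion outweighs radical scavenging. These half-lives describe disappearance of ibuprofen and do not establish mineralization.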